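Swollen, ruptured mitochondria litter the muscles of flies that lack the protein parkin. They carry a damage tag that is easy to detect in whole-fly extract. Isolate the mitochondria first and most of the signal goes missing, probably because the damaged ones spin into discarded fractions. A cleaner preparation can be a less faithful one when the interesting material behaves oddly during cleaning.

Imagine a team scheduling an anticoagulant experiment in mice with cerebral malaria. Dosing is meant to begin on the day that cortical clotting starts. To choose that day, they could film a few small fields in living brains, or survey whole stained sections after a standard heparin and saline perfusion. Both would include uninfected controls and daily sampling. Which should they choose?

The second option buys its clear background by throwing material away, and any such purge favours things that hold fast. The departing blood is this experiment's discarded fraction, and newly formed clots are the material at risk. Sections could therefore suggest a dosing day well after clotting had begun, so that an intended test of prevention became a test of late treatment.

In these mice the earliest coagula move about and disappear again, and perfusion probably sweeps them out, although direct proof is lacking. The team should film, despite seeing only superficial cortex. They should avoid heparin, inject fluorescent fibrinogen two days and one day ahead, and examine four to six sites through thinned skull, with recordings lasting 15–45 minutes. Dosing should start on the first day that bright aggregates, moving or stationary, exceed those in controls.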